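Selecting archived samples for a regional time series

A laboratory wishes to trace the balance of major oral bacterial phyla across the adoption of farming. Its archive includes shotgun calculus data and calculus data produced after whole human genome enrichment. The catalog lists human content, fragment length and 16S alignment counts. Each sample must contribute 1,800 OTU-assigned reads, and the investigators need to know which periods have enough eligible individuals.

A single cutoff for 16S counts overstates eligibility among captured samples. Their assignment rate can be about half the shotgun rate, despite an undiminished 16S proportion, longer human fragments and human content under 1%.

Calculate the required 16S count as target ÷ (p × r), where p is the shotgun assignment rate and r is the fraction of that rate retained. With p = 0.45, shotgun samples need 4,000 alignments, while captured samples, at r = 0.5, need 8,000. This factor is tentative and should be checked on libraries sequenced both ways. At equal assigned depth, phylum profiles should remain comparable.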